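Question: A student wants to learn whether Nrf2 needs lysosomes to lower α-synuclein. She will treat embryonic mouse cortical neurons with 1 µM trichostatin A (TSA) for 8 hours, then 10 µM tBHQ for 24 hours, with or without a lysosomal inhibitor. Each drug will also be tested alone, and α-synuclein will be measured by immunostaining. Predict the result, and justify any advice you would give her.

Model answer: The inhibitor might raise α-synuclein by itself, but the single-drug wells would reveal that. A deeper difficulty is that the design provokes a protective response with an agent capable of injuring the cells. Wherever the injury and the protection act on one quantity in opposite directions, the pathway can be running while that quantity stays still. An experiment that depends on blocking the change then has nothing to block.

Here the protection comes from Nrf2 and the injury from tBHQ, which stresses cortical neurons from about 10 µM because their antioxidant defences are weak. Following TSA, it can induce Nrf2 targets but leaves α-synuclein essentially unaltered. Oxidative stress promotes aggregation and may cancel the benefit, although this is unproven. She should therefore expect little or no reduction even without the inhibitor. She would learn little about lysosomes, and might wrongly decide that Nrf2 has no effect.

She should choose her activator by comparing neuronal stress at doses that activate Nrf2 equally. This means 8-hour treatments with 1, 10 and 50 µM tBHQ and 5, 50 and 250 nM CDDO-TFEA. Activation is read as Srxn1 mRNA in astrocytes, because repressed neurons do not respond. Stress is read as Jun mRNA in astrocyte-free neurons, with survival scored at 24–48 hours. CDDO-TFEA at 250 nM equals the highest tBHQ dose without either harm, and it does lower α-synuclein after TSA. Because normal endogenous α-synuclein is spared, she should reproduce that fall in overexpressing or fibril-seeded cultures, and only then add the inhibitor.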